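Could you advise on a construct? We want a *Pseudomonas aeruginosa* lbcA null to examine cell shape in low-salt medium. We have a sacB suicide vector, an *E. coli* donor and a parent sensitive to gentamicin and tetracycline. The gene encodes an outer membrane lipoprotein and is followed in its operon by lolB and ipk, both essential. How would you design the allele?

Start from the fact that your target shares its means of expression with other genes. Interfering with something shared often causes a second defect, which gets counted as part of the first. Pharmacologists meet this with BRAF: a mutation intended to separate the kinase's pairs also loosens some inhibitors' binding, exaggerating how much their effects require pairing.

For you, the second defect could be too little LolB and Ipk. You would recover only wild type and mistake that for a requirement for lbcA.

Even an in-frame deletion is not automatically safe. At this locus it fails, while aacC1 replacement works in the operon's direction alone. The evidence is qualitative and from one strain, and rescue by the cassette's promoter remains a hypothesis.

I would therefore use co-oriented aacC1 with its own promoter and no terminator, which rules out omega interposons. Keep lolB's ribosome-binding site and start codon. Plate on sucrose with gentamicin, confirm loss of vector and intact lbcA, and don't remove the cassette. Because lolB also affects the envelope, compare downstream transcripts with wild type, and attribute a shape change to lbcA only if that gene alone reverses it in trans.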